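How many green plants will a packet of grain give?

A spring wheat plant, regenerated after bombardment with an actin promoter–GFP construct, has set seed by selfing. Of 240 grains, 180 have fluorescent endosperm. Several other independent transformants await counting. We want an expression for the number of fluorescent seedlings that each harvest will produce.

Double fertilization normally gives embryo and endosperm the same inserts. With one hemizygous locus, three quarters of grains therefore carry the transgene in both. Fluorescence also requires expression, however, and the tissues develop separately. Even a constitutive promoter can be active in only one.

Grains thus fall into four classes: both tissues positive (a), endosperm only (b), embryo only (c) and neither (d). Endosperm scoring counts a+b, whereas expressing seedlings number a+c. The excess is b−c, which tends to be positive because c is rarer.

The chance that a positive endosperm gives a positive seedling is a/(a+b), so our selected grains should yield 180 × a/(a+b), if all germinate. The 3:1 ratio constrains only the sum a+b. It would look just as perfect if a were zero.

We must therefore measure the split for every transformant, by germinating embryo halves from bright and dark grains and scoring each against its own endosperm. A provisional factor of 0.9 gives about 160 seedlings, but this thinly supported average mixes many events near one with a few at zero.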